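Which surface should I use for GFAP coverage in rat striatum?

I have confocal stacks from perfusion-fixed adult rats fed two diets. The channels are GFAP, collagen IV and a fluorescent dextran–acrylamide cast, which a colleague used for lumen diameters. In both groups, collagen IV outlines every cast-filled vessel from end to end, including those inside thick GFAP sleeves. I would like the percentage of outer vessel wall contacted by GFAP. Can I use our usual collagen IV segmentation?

Yes, go ahead with it. The time to distrust that mask is when collagen staining fades where GFAP is heaviest. This can happen in perfusion-fixed adult rat brain even after pepsin retrieval, and it removes the best-covered segments, pulling the estimate down. Your cast shows independently where the vessels run, and collagen follows them through the GFAP sleeves under both diets. Those segments will therefore be counted.

Segment the collagen channel with the same rule for all animals, blind to diet, and fill the lumens so that you measure only the outer wall. Keep GFAP out of this step. Next, measure the offset between that wall and clearly apposed astrocyte processes, choose a contact distance from it, and hold that distance constant.

For each rat, sum the areas across stacks and calculate 100 × wall area within that distance of GFAP / total wall area. Compare diets with the rat as the experimental unit. In your methods, say that collagen continuity was confirmed against the cast, and describe the outcome as GFAP-positive coverage.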